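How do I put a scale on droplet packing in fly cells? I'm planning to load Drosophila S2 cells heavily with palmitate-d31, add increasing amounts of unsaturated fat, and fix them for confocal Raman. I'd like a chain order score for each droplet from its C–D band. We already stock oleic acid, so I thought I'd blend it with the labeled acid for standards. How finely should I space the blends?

Settle the ingredients before the spacing. In fixed HeLa cells, palmitate-loaded droplets give an ordered band that those acid blends miss at every ratio, even though the blends differ nicely from one another. Incomplete mixing could be responsible, or perhaps free chains pack unlike esterified ones, but you would change standards in either event.

Mixtures of the phospholipids DOPC and DPPC-d62, at ratios of 0–8, cover almost the entire HeLa range, with loaded droplets resembling nearly pure DPPC-d62. Whether that carries over to S2 cells is something your pilot needs to establish.

Dry both kinds of mixture at unsaturated-to-deuterated ratios of 0, 1, 2, 4 and 8. Measure several places per spot at your imaging temperature, normalize over 2000–2300 cm⁻¹, and overlay droplets from both ends of your treatment series. You want uniform spots and a close match at both ends, though the most ordered droplets can peak just below DPPC-d62.

Buy the phospholipids, fill in steps of 0.5 once they pass, and list droplets outside the series as out of range.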